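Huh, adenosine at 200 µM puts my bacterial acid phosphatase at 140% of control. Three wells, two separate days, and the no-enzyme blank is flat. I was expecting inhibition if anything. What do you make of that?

My best bet is transphosphorylation. Many bacterial acid phosphatases transfer phosphate to nucleosides, which clears the phosphoenzyme faster than water does. If you're following nitrophenol from pNPP, that looks like activation.

1. Measure nitrophenol and free phosphate from the same reaction, using malachite green for phosphate. Transfer gives excess nitrophenol, whereas ordinary activation raises both equally.
2. Rule out the stock by giving controls identical solvent and checking the final pH. DMSO or leftover acid can change enzyme activity without moving the blank.
3. Titrate adenosine from about 20 µM to 2 mM, using initial rates, at your usual pH and at pH 8, each with its own controls. A ligand that stimulates in acid can inhibit at pH 8, though adenosine may not. If only the controls slow with time, suspect enzyme stabilisation and add 0.1 mg/mL BSA throughout.

If the phosphate comparison is ambiguous, look for AMP by HPLC, sampling early because the enzyme can hydrolyse it again. If still unexplained, remove any tag, since tags can alter subunit assembly and ligand response.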